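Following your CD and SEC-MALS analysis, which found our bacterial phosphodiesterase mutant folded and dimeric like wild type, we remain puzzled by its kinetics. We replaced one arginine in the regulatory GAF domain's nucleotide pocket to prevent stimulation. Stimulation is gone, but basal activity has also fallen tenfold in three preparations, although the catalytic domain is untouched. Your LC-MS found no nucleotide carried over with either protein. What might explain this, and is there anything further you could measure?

The substitution may also have disturbed the surface through which the GAF domain controls the catalytic domain. That can lower activity without any nucleotide present, and our CD and SEC-MALS would miss such a local change.

Alternatively, your wild-type "basal" rate is already stimulated. LC-MS excludes carryover, but if the substrate or product binds the GAF pocket, the assay supplies its own activator. Less likely, the mutant dimer dissociates at assay concentrations.

First, measure initial rates for both proteins from far below Km to saturation, keeping conversion under 10%. Sigmoidal wild-type kinetics, with rates approaching the mutant's at low substrate, indicate substrate activation. A lag abolished by adding product indicates product activation. Also vary enzyme concentration, since rising specific activity would suggest a weak dimer that needs assaying at higher concentration.

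We could then measure the following:

- Ligand-free ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled GAF domains, under identical conditions, would reveal local changes. With backbone assignments, we could map these onto an active-state model. Shifted or missing peaks at the interdomain interface would support, but not prove, a disturbed contact.
- ITC on the isolated GAF domains would test substrate and product binding without hydrolysis.
- HDX-MS on both unliganded proteins and activator-bound wild type would show whether the mutation alters the connecting helices or catalytic domain. Allow roughly 0.5 mg each, and use a hydrolysis-resistant activator if needed.
- Mass photometry would check dimerisation at 10 to 50 nM.

If the changes extend beyond the pocket, try two or three substitutions at other nucleotide contacts, looking for one that removes stimulation but preserves the interface and basal activity.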